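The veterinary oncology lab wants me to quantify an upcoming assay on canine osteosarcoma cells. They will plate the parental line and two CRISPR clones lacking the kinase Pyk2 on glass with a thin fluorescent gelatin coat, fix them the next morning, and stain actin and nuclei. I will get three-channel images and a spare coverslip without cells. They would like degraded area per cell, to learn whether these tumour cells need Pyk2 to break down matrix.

My instinct is to threshold the dark area, but that assumes every hole was digested. Some primary human glioblastoma lines pull, fold and tear fluorescent gelatin when given Pyk2 siRNA. Whether a knockout in dog cells does likewise is unsettled. If it does, I would be crediting the clones with digestion for gelatin they had merely moved, and could miss a real loss of activity.

I'll therefore start with the raw gelatin beside the actin channel, for the parent and both clones. Digestion typically gives dark spots with no bright border, while a sharp gap next to bright, bunched material suggests a tear. If the spare coverslip is torn, the coating must be remade. If everything lies flat, I can threshold normally.

Should tears appear only with cells, I'll have the filenames coded and outline tears and folds in a few fields per condition. With one threshold, I'll score those fields whole and then masked, dividing dark area by the nuclei in the same regions each time. Masking is unvalidated and might discard the most affected cells, so I'll log torn area and the fraction of cells removed.

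If both scores tell the same story, I'll keep the ordinary one and mention the tears. If they conflict, I'll report both and request a repeat with the broad metalloprotease inhibitor GM6001. Provided it suppresses digestion by the parental cells, gaps that remain point to mechanical damage and get excluded. Gaps that disappear could be digestion or tears in protease-weakened gelatin.

For heavy tearing or ambiguous gaps, the first thing I'd try is a shorter incubation or a more strongly crosslinked coat for all three lines. I'd then inspect again and confirm that parental cells, with any stimulus the assay uses, still digest it. Any clone whose holes I still can't classify goes down as unquantifiable, with no claim about its degradation.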